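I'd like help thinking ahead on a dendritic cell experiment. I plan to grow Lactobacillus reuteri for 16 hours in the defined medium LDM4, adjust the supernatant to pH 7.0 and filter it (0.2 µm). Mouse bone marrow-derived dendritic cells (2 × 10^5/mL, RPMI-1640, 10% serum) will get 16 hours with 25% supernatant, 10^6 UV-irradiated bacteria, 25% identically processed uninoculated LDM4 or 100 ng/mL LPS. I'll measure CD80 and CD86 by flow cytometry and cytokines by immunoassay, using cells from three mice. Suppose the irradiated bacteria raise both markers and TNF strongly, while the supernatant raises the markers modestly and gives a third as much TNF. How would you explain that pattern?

Let's start with what else our preparations carry. Fermentation leaves lactate and acetate, and neutralising them adds salt that the uninoculated control won't match. At a rough 50–100 mM lactate in the culture, our cells see 12–25 mM. That can dampen TNF, but at neutral pH it is unlikely to kill the two-thirds of cells needed to explain the gap alone. Rising CD80 and CD86 also suggest responsive cells, which a viability dye can confirm.

Next, the filter removes bacteria and large wall fragments and may adsorb some lipoprotein, so we keep only part of the stimulus. UV stops replication while largely preserving surface ligands. Medium ingredients and dilution of the RPMI are covered by our LDM4 control.

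So we'd read the pattern as real activation by both preparations. Whole bacteria deliver concentrated lipoproteins, lipoteichoic acid and peptidoglycan, then expose nucleic acids after phagocytosis, driving strong maturation and TNF. The supernatant supplies dilute shed or secreted ligands, giving a weaker response that metabolites may temper further. Because the doses aren't equivalent, the threefold difference describes these preparations rather than intrinsic potency. To claim active suppression, we'd need to show that supernatant lowers the response to bacteria or LPS.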